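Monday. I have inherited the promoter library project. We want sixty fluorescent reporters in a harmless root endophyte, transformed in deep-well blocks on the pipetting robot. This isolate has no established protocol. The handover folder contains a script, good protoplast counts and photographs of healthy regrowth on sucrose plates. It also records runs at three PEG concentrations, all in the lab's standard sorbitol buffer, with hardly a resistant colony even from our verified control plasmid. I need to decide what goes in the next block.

My first impulse is to adjust mixing speeds, but every run so far has shared one sugar. The robot exposes cells to the same chemistry as a hand pipette, and that sugar can decide whether I get dozens of transformants or none. If sorbitol is wrong, a PEG series in sorbitol will look dead throughout. Nor do the photographs justify switching to sucrose, since they only show that the cells can regrow on it.

So I will cross mannitol, sorbitol and sucrose with 20%, 40% and 60% PEG4000, in triplicate. That takes 27 wells, plus blanks without DNA.

Each buffer needs 20 g sugar, 0.735 g CaCl₂·2H₂O and 5 mL of 1 M Tris-HCl at pH 8.0, brought to 100 mL. Each PEG solution must be made in its own buffer. I am tempted to omit mannitol, because it is nearly saturated and could block tips. But it can be the only one of the three that works in Ilyonectria, so I will dissolve it warm, cool it and inspect for crystals before dispensing.

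I will split one protoplast preparation among the buffers at 2 × 10⁷/mL. Every test well gets 200 µL and 10 µg control plasmid, then 30 minutes on ice, a slow addition of 1 mL PEG, and 30 minutes more. Overnight recovery and selective agar stay identical throughout. I will also add wells with 1.10 M sucrose, because my recipe gives only 0.58 M, against 1.10 M for the others.

Transformant count picks the winner, backed by PCR and fluorescence against the wild type after six subcultures. Plating media can be compared afterwards.

I should not promise anyone mannitol. Support for it is slim, nobody knows the mechanism, and my isolate may prefer something else. The library waits until this block has been counted.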